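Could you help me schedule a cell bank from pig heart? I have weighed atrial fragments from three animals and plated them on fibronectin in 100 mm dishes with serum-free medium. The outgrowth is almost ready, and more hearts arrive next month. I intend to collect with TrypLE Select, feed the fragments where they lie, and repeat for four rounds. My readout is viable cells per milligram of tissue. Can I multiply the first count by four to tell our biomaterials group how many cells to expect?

An outgrowth count depends both on the cells the tissue releases and on whether the dish lets them attach. One brief TrypLE exposure can spoil that attachment, probably by removing fibronectin, and serum-free medium may supply no replacement. Later counts can then collapse while the fragments are still productive. Washing out the enzyme will not restore the surface, so plan to replace the fibronectin every time you keep the tissue.

1. Aspirate the medium and wash with saline free of calcium and magnesium.
2. Add 1× TrypLE Select at 37°C. Stop when the outgrowth detaches, allowing about seven or eight minutes at most.
3. Dilute the suspension, collect it and count it. Wash off leftover enzyme, taking care to leave the fragments anchored.
4. Cover the dish and fragments with 10 µg/mL fibronectin in saline for 30 minutes. Start with about 5 mL per dish at 37°C. This is the essential addition to your plan.
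5. Exchange that solution for complete serum-free medium and resume incubation. Alternatively, omit the soak and include 10 µg/mL fibronectin in this feed.
6. Collect again near confluence, provisionally allowing a week.

Between rounds, look for flattened cells moving outward. If you see clumps beside the fragments and empty plastic beyond, suspect adhesion before deciding that the tissue is spent.

The evidence is thin and comes from human tissue. Coating loss has not been measured directly, and some serum-free setups do well without recoating, so pig cultures need their own check. Divide tissue from several of next month's hearts by weight among plain refeeding, the soak and supplemented medium. For each, calculate viable cells per milligram and divide the second harvest by the first.

Base your promise to the biomaterials group on those measurements, extended through all four rounds. Without recoating, commit only the first harvest.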